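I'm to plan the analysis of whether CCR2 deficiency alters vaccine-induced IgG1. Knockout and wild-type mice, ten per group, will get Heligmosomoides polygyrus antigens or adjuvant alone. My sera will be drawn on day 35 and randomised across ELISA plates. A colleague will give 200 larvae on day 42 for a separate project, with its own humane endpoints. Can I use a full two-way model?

Plate variation is the obvious worry, but randomisation keeps it from systematically favouring a group.

More interesting is that hosts with a weakened response to injury will face a damaging challenge. That can remove a group, and it spoils an analysis whenever animals must survive the damage to supply their data. Unvaccinated CCR2 knockouts can indeed die with gut bleeding 7–9 days after this dose, while vaccinated ones survive, so my colleague may lack a group for any late worm count.

But that would be days 49–51. My samples will have been frozen a week before any mouse receives a larva, and later deaths can neither change a titre nor select whose serum I get.

So I'll include all forty mice, whatever their later fate, fit log titre against genotype, vaccination and their interaction, and report the estimates with confidence intervals.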